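A microbiologist who sees dense clumps in a bacterial culture naturally assumes that they're biofilm, cells held together by a matrix of their own making. But when a virus is bursting the bacteria, mutants with no matrix can clump as well. Score every clump, and you award them an ability that they lack.

What's general here is that a form can be reached by more than one road. If you record only the form, you'll overestimate traffic on the road you had in mind.

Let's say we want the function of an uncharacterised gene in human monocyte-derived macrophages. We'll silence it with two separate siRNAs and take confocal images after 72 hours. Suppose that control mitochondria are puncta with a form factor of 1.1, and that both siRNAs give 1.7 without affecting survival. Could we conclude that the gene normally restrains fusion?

Notice that we've recorded a form and inferred the road. Using two siRNAs helps tie the change to the gene, but both would send us through the same ambiguous measurement. The elongated mitochondrion is our biofilm. The budding mitochondrion, or a pair of fragments too close to resolve, is our matrix-free clump. Nothing scores below a circle's 1, and two touching circles score 2, so we could reach 1.7 with no fusion whatever. We might assign the gene precisely the wrong function.

When you start from puncta, an increase may accompany fragmentation, probably by way of budding. Whether this knockdown does that needs checking. We can't discard our mimics as a microbiologist might, since they could be the phenotype. So take electron micrographs at 72 hours, and measure the greatest diameter of 100–150 mitochondria per condition from several donors. Longer profiles and continuous tubules favour elongation, and smaller profiles favour fragmentation. Without those sizes, say only that silencing reduced circularity.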